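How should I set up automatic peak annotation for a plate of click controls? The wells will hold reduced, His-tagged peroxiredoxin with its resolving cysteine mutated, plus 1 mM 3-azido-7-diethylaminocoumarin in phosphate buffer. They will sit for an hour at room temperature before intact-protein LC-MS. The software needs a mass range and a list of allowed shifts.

Best answer: Start with the fact that a highly reactive group shares each well with excess reagent. Ingredients included for one purpose often transform such groups on the side. Extra iron in an oxygenase assay, for example, can replace a peroxide product with its isomer, probably by breaking the oxygen–oxygen bond. Your equivalents are the azide and the catalytic thiol, and software expecting only parent protein would miss their products.

Even without copper or alkyne, millimolar azidocoumarin can modify that thiol within your hour. Allow +230.27 Da for the sulfenamide (azide minus N₂) and −32.06 Da for sulfur loss, with a range covering both. Include vehicle-only and thiol-blocked wells, where neither should appear.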